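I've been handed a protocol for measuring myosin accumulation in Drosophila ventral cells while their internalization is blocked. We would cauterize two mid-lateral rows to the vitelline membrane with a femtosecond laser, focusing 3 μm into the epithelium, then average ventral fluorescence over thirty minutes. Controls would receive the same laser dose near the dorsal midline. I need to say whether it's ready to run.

Most people would ask about general laser damage, but the controls get an equal dose. I'm more concerned that a fastening must bear a growing load while we look elsewhere. Adhesion that suffices during preparation can give way once stressed, leaving later readings mislabelled. Rinsing vector-producing cell cultures tends to reduce their later harvests, probably for a related reason: it loosens a layer that had seemed well attached.

Our fastenings are the rows, and the constricting mesoderm loads them. Should they let go, our average for blocked cells would include cells that are internalizing, and we could underestimate the effect of restraint.

The protocol needs changing, because a focus 2–5 μm below the surface produces just such a temporary anchor. To hold through invagination, it must sit at the interface of epithelium and membrane. I'll specify that plane, with refocusing along each row, and widen the imaging to include both flanks. Each embryo's analysis will stop if either row resumes ventral movement.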